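Dear Student,

An alteration aimed at one function often disturbs another, and the intended target gets credit for both.

In Zymomonas bacteria, deleting ATP synthase's catalytic part abolishes the ATP rise after an acid pulse. Yet, for unknown reasons, the mutant also makes ATP poorly by other routes, so its silence can exaggerate the synthase's role.

Likewise, a drug that blocks the kinase S6K1 lowers tubulin acetylation, apparently showing that catalysis is needed. But it also increases the kinase's own phosphorylation, possibly removing a form that helps without catalysing anything.

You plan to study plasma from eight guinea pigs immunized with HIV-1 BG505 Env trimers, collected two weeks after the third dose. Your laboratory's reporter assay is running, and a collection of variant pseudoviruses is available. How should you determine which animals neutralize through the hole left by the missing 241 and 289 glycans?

Filling the hole would be your deletion or drug, and it too does something extra. The 289 glycan knock-in, P291S, also blocks antibodies to neighbouring C3/V4, so using it alone can overcount hole responders.

Test the 241, 289 and 465 knock-ins separately, alongside mutants at 339, 392 and 357–360. Flag titres below half the parent's.

Loss at 241 with C3/V4 mutants tolerated supports the hole, pending a footprint that excludes fusion-peptide antibodies. Loss at 357–360 means only "C3-region". Added dependence on glycans 339/392, with 241 tolerated, supports C3/V4. Added loss against T465N, with both hole knock-ins largely tolerated, provisionally supports C3/465.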